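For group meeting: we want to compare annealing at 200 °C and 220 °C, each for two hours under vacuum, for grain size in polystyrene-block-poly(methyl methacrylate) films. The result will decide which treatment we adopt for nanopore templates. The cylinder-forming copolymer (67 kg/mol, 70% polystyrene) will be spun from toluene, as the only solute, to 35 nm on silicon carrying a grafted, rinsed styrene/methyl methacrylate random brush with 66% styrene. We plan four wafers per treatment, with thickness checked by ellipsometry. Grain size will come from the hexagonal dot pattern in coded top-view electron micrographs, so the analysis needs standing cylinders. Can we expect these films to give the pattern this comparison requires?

I need standing cylinders at both temperatures, or the comparison would confuse orientation with grain size.

I'll start with the substrate. A brush with 66% styrene is richer than the familiar neutral value in the high fifties, but that value belongs to symmetric, lamellar copolymers. For PMMA cylinders in a polystyrene majority, the perpendicular window shifts towards styrene, so this brush suits the polymer. Rinsing removes loose brush chains, and the casting solution has no additive to alter either interface.

The cylinder spacing at 67 kg/mol should be roughly 35 to 40 nm. The film is therefore about one period thick, which favours standing cylinders, and ellipsometry will catch a spinning error.

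The free surface is where the treatments could differ. Polystyrene has the slightly lower surface energy at cooler temperatures, but the blocks are nearly balanced across 200 to 220 °C, so I expect the brush to hold the orientation in both cases.

Could the hotter film disorder or decompose? About 650 segments and an interaction parameter near 0.035 give a product around 23, above the roughly 15 needed at this composition, and it changes little over twenty degrees. Two hours under vacuum at 220 °C is also short of the conditions for substantial backbone breakdown. The cooler film is still some 80 degrees above the glass transitions, so it should be mobile enough to order.

Finally, I need the micrographs to read both sets equally well. Dot spacing and chemistry should be nearly identical, giving similar contrast and detection, while coding guards against biased scoring. Four wafers each provide independent replication.

I expect both treatments to give the hexagonal dot pattern the analysis needs, and I would run the comparison as planned.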